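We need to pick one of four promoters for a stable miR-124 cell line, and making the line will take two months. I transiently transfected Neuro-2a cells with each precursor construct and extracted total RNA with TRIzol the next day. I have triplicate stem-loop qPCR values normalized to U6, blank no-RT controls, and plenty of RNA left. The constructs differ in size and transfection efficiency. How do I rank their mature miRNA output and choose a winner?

Hold off on ranking until you have remeasured DNase-treated RNA. All four plasmids encode the precursor, carry through TRIzol, and can be read as mature miR-124. Pure plasmid can give from about the same signal to hundreds of times the signal of an equal mass of RNA from overexpressing cells. Your apparent winner might simply have left the most DNA behind. Blank no-RT controls cannot settle this, since the false signal largely depends on reverse transcription.

1. For each replicate, assemble 20 µL containing 5 µg RNA, 2 µL of 10× buffer, 40 units of RNase inhibitor and 4 units of RNase-free DNase I. Make an enzyme-free twin.
2. Give both an hour at 37°C, bring EDTA to 5 mM, inactivate for 10 minutes at 75°C, and chill.
3. Read the concentrations again and adjust to 2 ng/µL. Reverse transcribe 5 µL per 15 µL reaction.
4. With ΔCt defined as target minus U6, estimate each construct's inflation as 2^(ΔCt DNase − ΔCt twin). Few assays have been characterized, so this is how you learn whether yours is affected. Values near one, within replicate error, mean that DNA contributed little.
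5. Process each RNA-free plasmid with and without enzyme to see whether it gives signal and whether digestion removes it.
6. Rank the constructs by 2^(−ΔCt) from the digested tubes. Account for delivery with an independent measure, such as a cotransfected reporter, and treat differences within biological scatter as ties. Adjusting for delivery cannot replace digestion.

Before committing, verify that ΔCt holds steady around 10–20 ng of input, since more RNA can lower values against U6. If you combine target and reference primers, mix them that day and confirm agreement with separate reactions. Use an assay for the dominant 3′ variant, and read the ranking as including closely related variants. Then confirm expression in the stable line, where promoters may behave differently.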